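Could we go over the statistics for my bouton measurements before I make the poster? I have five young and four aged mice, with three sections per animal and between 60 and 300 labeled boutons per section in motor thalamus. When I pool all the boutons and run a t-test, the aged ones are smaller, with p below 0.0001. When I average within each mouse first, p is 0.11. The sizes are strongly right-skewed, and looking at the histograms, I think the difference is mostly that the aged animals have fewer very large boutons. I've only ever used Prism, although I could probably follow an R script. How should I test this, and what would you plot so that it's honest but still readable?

Treat the mouse as your unit, so n is five versus four. The pooled p value is invalid because boutons from one animal aren't independent. Your p of 0.11 is legitimate, and with so few mice it leaves the question open.

I'd log-transform the sizes and run Prism's nested t test (version 8 onward), with one subcolumn per mouse. To account for sections too, load lmerTest in R and run `summary(lmer(log(size) ~ age + (1|mouse/section), data = d))`, with one row per bouton and unique mouse IDs. Back-transform the difference and report the ratio of geometric means with its 95% confidence interval. Don't expect a much smaller p, since animal number is your main limit and logs reduce the influence of the tail.

To examine the large boutons, calculate the percentage above a single cutoff in each mouse and compare those nine values with Welch's t test. Take the cutoff from published work, or use the 90th percentile of all boutons regardless of age. Choose it once and label the analysis exploratory, because the histograms suggested it. A lower percentage could also reflect extra small boutons, so claiming a loss requires counts per axon length.

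On the poster, show cumulative distributions on a log size axis, with a thin line per mouse and a thick line for each group's average. Beside that, put two dot plots showing each mouse's geometric mean and its percentage of large boutons. If the plots bear it out, the caption could read, "Aged mice had a lower proportion of large boutons in this sample (difference X, 95% CI Y to Z, exploratory)."

Before printing, check that large boutons don't simply track labeling brightness or injection placement, since bright or saturated boutons measure larger. If you follow this up, use the variation between mice to size a new cohort, as more animals will help far more than more boutons.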